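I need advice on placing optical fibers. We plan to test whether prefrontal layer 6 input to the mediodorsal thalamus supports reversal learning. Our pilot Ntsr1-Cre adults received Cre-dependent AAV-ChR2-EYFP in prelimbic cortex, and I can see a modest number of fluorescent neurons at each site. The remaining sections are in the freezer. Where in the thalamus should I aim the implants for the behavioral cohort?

First find out whether your mice label that pathway. Ntsr1-Cre marks layer 6 in motor cortex, but labs disagree about prefrontal cortex. GN220 can label a small layer 5a population with dense accumbens axons and leave layer 6 empty. A line listed as GN209 gives mostly layer 6 corticothalamic cells. Founder line is an untested explanation, so let your pilot tissue decide.

1. Get the founder designation from your colony records.
2. Immunostain EYFP, since native fluorescence misses fine axons and some somata.
3. Stain for calbindin, Ctip2 and FoxP2. Count labeled cells in the gap between the calbindin and Ctip2 bands, which is layer 5a, and in the FoxP2 band, which is layer 6.
4. Survey sections every 300 micrometers, including both accumbens and mediodorsal thalamus.

If layer 6 cells and thalamic axons dominate, place the fibers just above the densest mediodorsal terminal field. If layer 5a cells and accumbens axons dominate, thalamic light could give a meaningless negative result. In that case, pilot FoxP2-Cre, remembering that it includes some layer 5 cells and also reaches the ventral tegmental area. With very few labeled cells, an empty thalamus alone settles nothing.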